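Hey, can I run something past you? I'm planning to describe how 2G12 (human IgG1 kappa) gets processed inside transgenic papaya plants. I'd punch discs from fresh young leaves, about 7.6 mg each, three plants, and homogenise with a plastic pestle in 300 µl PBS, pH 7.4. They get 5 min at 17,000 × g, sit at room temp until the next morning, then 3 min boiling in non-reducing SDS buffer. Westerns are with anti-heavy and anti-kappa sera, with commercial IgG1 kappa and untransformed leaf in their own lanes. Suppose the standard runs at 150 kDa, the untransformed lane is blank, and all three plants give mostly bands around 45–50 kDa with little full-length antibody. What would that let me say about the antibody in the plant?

You could say that the plants make the antibody, but not that they break it down. Those fragments could easily have formed in your tube.

Young papaya leaves contain latex rich in papain and related cysteine proteases, which grinding releases. Papain cuts IgG1 at the hinge into Fab and Fc, each roughly 45–50 kDa on a non-reducing gel, just where your bands are. It is soluble, so spinning won't remove it, and a night at room temperature in PBS without inhibitors gives it ample time. Even completely intact antibody would probably end up looking like this. Your standard never meets the extract, and the blank lane only shows that the sera are specific.

I'd freeze the discs in liquid nitrogen, extract cold with E-64 and a general inhibitor cocktail, and boil in SDS immediately. Also add commercial IgG to untransformed leaf before grinding, and run it through both protocols. If that stays intact with the new method while 2G12 is still fragmented, you have evidence of cleavage in the plant.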